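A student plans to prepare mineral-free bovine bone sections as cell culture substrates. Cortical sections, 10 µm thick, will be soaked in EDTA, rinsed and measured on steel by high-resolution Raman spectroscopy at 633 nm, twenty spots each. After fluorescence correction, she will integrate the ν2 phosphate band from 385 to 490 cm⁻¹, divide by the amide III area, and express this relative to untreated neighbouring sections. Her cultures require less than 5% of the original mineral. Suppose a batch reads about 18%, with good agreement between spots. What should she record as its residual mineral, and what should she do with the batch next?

Reading 18% as residual mineral assumes that the ratio falls to zero when the mineral is gone. The untreated neighbours fix the top of her scale, but nothing in the plan fixes the bottom.

Could that much mineral really remain? A short soak or exhausted EDTA could leave some, but a 10 µm section presents little diffusion barrier, and I would expect incomplete extraction to be somewhat patchy. Steel contributes essentially no Raman bands, and rinsing should remove most EDTA. Agreement among twenty spots makes random noise unlikely, though it says nothing about a shared offset.

The collagen could supply that offset. Her window is 105 cm⁻¹ wide, and protein has weak skeletal vibrations in this region. In untreated bone, phosphate dominates the integral. After extraction, the matrix contribution remains, and fluorescence correction won't reliably remove it because it is real Raman scattering. She would then be dividing one collagen signal by another, which would give a nonzero and very consistent value. Since ν2 is itself a fairly modest band, that floor could plausibly account for the whole reading, though I can't calculate its size from these facts.

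The much stronger ν1 phosphate band near 960 cm⁻¹ can distinguish the possibilities. If 18% of the mineral remained, it would be obvious, and her resolution should separate it from the collagen bands near 920 and 940 cm⁻¹.

She should record 18% as an uncorrected band ratio, with residual mineral not yet determined. I think the batch is probably already demineralised, so she should hold it without further EDTA and examine ν1 against a section exhaustively demineralised and confirmed by calcium assay. If that signal, after subtracting the blank, is below 5% of the untreated value, she can use the batch.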